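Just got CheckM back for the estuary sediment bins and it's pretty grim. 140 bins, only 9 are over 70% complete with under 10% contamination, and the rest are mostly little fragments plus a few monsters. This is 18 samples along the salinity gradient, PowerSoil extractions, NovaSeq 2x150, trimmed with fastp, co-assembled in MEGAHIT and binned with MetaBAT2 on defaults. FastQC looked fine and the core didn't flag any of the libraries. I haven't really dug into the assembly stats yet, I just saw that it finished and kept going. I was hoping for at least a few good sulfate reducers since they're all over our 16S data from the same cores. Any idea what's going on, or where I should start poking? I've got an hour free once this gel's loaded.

My best bet is a fragmented assembly, because sediment is so diverse that few genomes get enough coverage. Spend your hour on seqkit stats, the mapping logs and the depth table, checking how much sequence is in contigs over 2.5 kb, MetaBAT2's default cutoff.

- If little passes that cutoff and under about half the reads map, depth is the likely limit. Try MEGAHIT with --presets meta-large, but you may need 20 to 30 Gb each on a few samples rich in sulfate reducers.
- If contigs are short despite high coverage, suspect strain mixtures, which can shatter even abundant organisms. Assemble single samples or groups of similar salinity, using metaSPAdes if memory allows, then dereplicate with dRep. Long reads are the fallback.
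- If plenty of sequence is in long contigs, look at binning. Confirm that MetaBAT2 received a depth table with all 18 samples mapped separately, since it will run without one. Then try --minContig 1500, add SemiBin2, and combine them with DAS Tool.

Also run GTDB-Tk on the nine good bins and the monsters, as you may already have sulfate reducers, and a monster can often be split by hand in anvi'o. Searching the contigs for dsrAB is especially telling: short, deeply covered hits point to strains, while shallow ones point to depth. Even unbinned, those genes let you follow sulfate reducers along the gradient once you exclude the oxidative type.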